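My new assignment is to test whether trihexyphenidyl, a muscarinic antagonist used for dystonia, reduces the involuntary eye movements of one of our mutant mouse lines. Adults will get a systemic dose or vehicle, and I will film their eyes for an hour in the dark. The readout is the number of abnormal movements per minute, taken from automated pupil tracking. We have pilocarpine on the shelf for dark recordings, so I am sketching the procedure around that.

A quick count could credit the drug with calming the eyes when the camera had merely stopped following them. With the related antagonist scopolamine, pilocarpine does not prevent excessive dilation in darkness, although this rests on bench experience and not on formal testing. If my drug does likewise, I would lose frames mainly in treated mice.

Adding topical brimonidine 0.2%/timolol 0.5% makes adult mice trackable at 0.3 μg/g scopolamine. Whether that carries over to trihexyphenidyl is an open question, so I need a pilot. A few treated mice will get pilocarpine plus the least brimonidine/timolol that covers the eye on one day, and pilocarpine only on another. I will record pupil width and missing frames for the whole hour, along with temperature and alertness, since drops can be absorbed. Vehicle mice will try both regimens in balanced order, to show whether the drops change their eye movements.

Should pilocarpine suffice all hour, I will keep it for both arms. Otherwise, both arms get the combination, once I have a dose that tracks well without disturbing control eye movements, alertness or temperature.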